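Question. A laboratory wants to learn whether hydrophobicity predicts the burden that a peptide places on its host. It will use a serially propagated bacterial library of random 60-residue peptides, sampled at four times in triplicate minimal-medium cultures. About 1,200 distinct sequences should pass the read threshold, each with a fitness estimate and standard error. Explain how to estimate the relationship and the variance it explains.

Model answer. The observations come from a population that has been multiplying, so some may be descended from others. Relatives resemble one another in nearly every property at once. A regression that takes them as independent mistakes one ancestor's peculiar combination of traits for a well-supported trend.

Suppose one oily peptide is harmful for an unrelated reason and has two hundred point mutants. They can all pass the threshold in every culture, and together they would suggest that hydrophobicity is costly. A family placed elsewhere on the plot could hide a real relationship. In both cases the uncertainty would be understated.

Families must therefore be defined before anything is fitted. Calculate pairwise mismatch counts, including flanks, or edit distances if lengths vary. Cluster by single linkage at a cutoff within the range where the groups stay unchanged. Regress fitness on hydrophobicity with family as a random effect. For an interpretable R², collapse each family to its weighted mean, Σwx/Σw, where w = 1/SE², and give that point weight Σw. Because numerous singletons shrink mixed-model residuals, confirm the conclusion using only the most precisely measured member of each family.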